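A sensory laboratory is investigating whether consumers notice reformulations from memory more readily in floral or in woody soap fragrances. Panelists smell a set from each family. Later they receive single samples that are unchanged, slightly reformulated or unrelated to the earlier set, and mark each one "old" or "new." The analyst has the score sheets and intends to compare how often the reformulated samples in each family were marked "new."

1. How does a reformulation come to be marked "new"?

Either the panelist recalls the original and detects a change, or the original never comes to mind.

2. Why does that undermine the comparison?

A forgettable family can collect more rejections, potentially reversing the apparent ranking.

3. What should the laboratory do?

It should retest with "old," "similar" and "new," then compare families within panelists on P(similar | reformulated) − P(similar | unrelated), using each family's own unrelated samples. This approach comes from picture memory, so check whether unchanged fragrances often draw "similar," which would suggest uncertainty.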